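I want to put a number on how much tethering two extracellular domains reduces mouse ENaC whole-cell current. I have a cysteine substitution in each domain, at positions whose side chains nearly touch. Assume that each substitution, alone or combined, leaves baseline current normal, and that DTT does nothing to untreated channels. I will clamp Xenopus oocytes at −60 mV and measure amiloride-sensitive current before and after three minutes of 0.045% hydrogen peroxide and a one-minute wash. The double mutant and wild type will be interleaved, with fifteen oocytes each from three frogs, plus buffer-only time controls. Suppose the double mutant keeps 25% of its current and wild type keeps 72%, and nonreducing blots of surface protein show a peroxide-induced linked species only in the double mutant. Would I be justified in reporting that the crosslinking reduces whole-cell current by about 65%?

The 65% comes from dividing 25 by 72, which assumes that the double mutant would have kept 72% of its current had peroxide done everything except form the link. So the number depends on how well wild type stands in for that unlinked channel.

Much of your design supports the comparison. Normal baseline currents argue against damage from the substitutions, and the lack of a DTT effect argues against a tether already restraining the channel. Interleaving spreads frog differences across both groups. Sodium entry causes ENaC to run down, so an inhibited mutant could be spared some of the decline that wild type suffers, but your time controls will show its size. Even if the mutant escaped the entire wild-type loss, the estimate would only move to 75%.

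Wild type, however, lacks the two new thiols, and peroxide can do more than join them. It first converts a thiol to sulfenic acid, which can either react with its neighbor or oxidize further into a charged group that can no longer form the bond. Nearly touching side chains favor the disulfide, and your blot shows that some forms, but the presence of a linked band does not say what happened to the remaining channels.

That could shift your number considerably. If oxidation of the unlinked cysteines brought retention to 50% by itself, the reduction attributable to linking would be 50%. If it were harmless but left only 70% of channels linked, your whole-cell figure would stand, although each tethered channel would be losing over 90% of its current. The normal baselines cannot separate these cases, because they were measured before oxidation.

I think the tether probably causes most of the loss, but so far you have a 65% peroxide-induced reduction relative to wild type. Before assigning it to crosslinking, put both single mutants through the peroxide protocol, and apply DTT to the oxidized double mutant. If the singles resemble wild type and DTT restores the extra loss, report about 65% for this treatment.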